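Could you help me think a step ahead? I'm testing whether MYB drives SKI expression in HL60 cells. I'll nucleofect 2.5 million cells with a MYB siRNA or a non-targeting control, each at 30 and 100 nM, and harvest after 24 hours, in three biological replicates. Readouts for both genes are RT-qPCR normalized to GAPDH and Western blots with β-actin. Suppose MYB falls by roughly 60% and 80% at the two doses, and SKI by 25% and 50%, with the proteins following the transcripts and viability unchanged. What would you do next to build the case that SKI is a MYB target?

Let's start with what we measure. The qPCR reports SKI RNA relative to GAPDH, and the blot shows that the protein follows. Neither tells us why the RNA fell, so what could we see if MYB didn't control SKI at all?

Our siRNA could pair through its seed with the SKI 3′ UTR. That would also be dose dependent, lower the protein and spare viability, and a non-targeting control with a different seed would miss it. Such effects are common at 30–100 nM, but most are modest, and this one would have to halve the very gene we picked beforehand. That makes it the less likely explanation, although two doses of one sequence cannot exclude it.

We could also be seeing an indirect effect, because HL60 cells losing MYB slow down and begin to differentiate. Full maturation takes days, but early transcriptional changes fit within 24 hours, so directness remains open.

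Our likeliest reading is that SKI expression depends on MYB. We would first confirm that with two siRNAs carrying different seeds, ideally adding rescue with siRNA-resistant MYB. If SKI stays put despite equal MYB knockdown, our original effect was off-target. If it falls again, we run MYB ChIP-qPCR at candidate SKI promoter and enhancer sites, with IgG, a negative region and knockdown cells as controls. Alongside that, we follow unspliced SKI RNA over 4–24 hours, expecting it to drop with MYB protein and before CD11b rises. Finally, we mutate the bound motif in a reporter, or better at the endogenous locus. Binding, an early response and dependence on that motif would establish a direct target.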